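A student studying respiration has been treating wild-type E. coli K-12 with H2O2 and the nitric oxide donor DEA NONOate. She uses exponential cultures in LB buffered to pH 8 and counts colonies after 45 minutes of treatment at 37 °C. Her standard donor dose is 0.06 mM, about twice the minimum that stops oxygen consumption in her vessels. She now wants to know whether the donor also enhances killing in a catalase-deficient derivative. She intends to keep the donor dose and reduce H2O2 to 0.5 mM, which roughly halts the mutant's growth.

The important detail is that her donor dose sits just above the amount needed to block respiration. Blocking respiration promotes iron reduction and Fenton damage, and this route to sensitization does not require catalase.

An inherited dose causes trouble when it has been raised to maximize killing in wild type. Such a dose, around 0.6 mM, owes its advantage mainly to catalase inhibition. In a strain without catalase that advantage disappears, while a protective effect of nitric oxide persists and can cancel the remaining sensitization. Her dose is a tenth of that amount and has been checked against respiration in her own vessels. Her plan is therefore sound, and she can proceed as follows.

1. Grow independent cultures of the mutant to exponential phase, keeping the same medium, vessels and volumes, since pH and gas loss determine nitric oxide exposure.
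2. Sample each culture for a starting count and divide it into four portions.
3. Leave one portion untreated. Give the others 0.06 mM donor, 0.5 mM H2O2, or both.
4. Incubate for 45 minutes at 37 °C, then dilute promptly and plate.
5. Divide each treated count by the matching untreated count to obtain the surviving fraction, S. Use the starting count to confirm that peroxide alone was roughly bacteriostatic and to distinguish killing from arrested growth.
6. Calculate I = log10[S(both) / (S(donor) × S(H2O2))] for each culture, and report the mean with its uncertainty.

A negative I indicates sensitization, and a positive I indicates protection. A value of −1, for example, means that survival is ten times lower than independent action predicts. A reproducibly negative value answers her question, because it shows that nitric oxide enhances killing through something other than catalase. A value near zero should be reported as no detectable enhancement under these conditions.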